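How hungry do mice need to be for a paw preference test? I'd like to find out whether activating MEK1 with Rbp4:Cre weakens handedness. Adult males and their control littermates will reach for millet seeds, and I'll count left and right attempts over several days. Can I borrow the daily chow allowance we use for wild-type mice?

Skip the allowance, because these mutants can become ill and die on mild restriction. The evidence is anecdotal and the cause unknown, but the manipulation does extend beyond the brain: Rbp4:Cre recombines in liver, and the mutants' livers are enlarged.

Take food from both groups for just 2-4 hours, starting with 2, before one 5-minute session daily. That supports learning to reach, although any survival benefit is unproven. Check weight and condition before starting and every day afterward. Continue while they stay healthy, and stop fasting them if they become unwell.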